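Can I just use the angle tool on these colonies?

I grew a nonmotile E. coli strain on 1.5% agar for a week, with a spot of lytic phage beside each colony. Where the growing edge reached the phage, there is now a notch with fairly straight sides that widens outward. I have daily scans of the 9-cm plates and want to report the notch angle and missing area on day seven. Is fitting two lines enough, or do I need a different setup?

Yes, fitting two lines is enough. Widening sectors mislead when chemotactic cells swim through soft agar, because attractant left in the killed region can draw the flanks together beyond the reach of a small dish. Your strain is nonmotile and sits on hard agar, so its edge advances by growth and pushing, and that steering cannot occur.

Keep your setup. Calibrate the scans, fit each side, and measure the angle. Estimate the missing area against a circle fitted to the unaffected colony edge, then report both day-seven values with their spread across plates.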